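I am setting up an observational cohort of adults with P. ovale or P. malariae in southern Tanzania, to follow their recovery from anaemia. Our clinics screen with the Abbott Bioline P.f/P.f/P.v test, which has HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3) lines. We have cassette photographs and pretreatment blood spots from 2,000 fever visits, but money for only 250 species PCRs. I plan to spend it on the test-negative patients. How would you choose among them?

Most people would start by discarding everything with a falciparum-labelled line, as you have. That could throw away your best candidates. On this product, both of your target species appear to trigger T2 by itself in most patients with moderate or high parasite densities.

Go back through the photographs and relabel every valid T2-only cassette as malaria with the species unresolved. Keep strong and faint bands alike, since darkness does not identify the parasite. Put these spots first in the queue for four-species PCR, and enrol on the PCR result, because some will be falciparum.

Other groups have had mixed results, and the ovale evidence is especially slight. Run a small first batch and see which species it contains before committing your budget.

Spend what remains on test-negative patients, since the cassette can miss both species, and on some T1 positives if coinfections are eligible. This selected sample will not directly give prevalence.

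Finally, confirm that the T2-only patients received treatment covering falciparum, and bring back anyone with ovale to be assessed for anti-relapse therapy.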